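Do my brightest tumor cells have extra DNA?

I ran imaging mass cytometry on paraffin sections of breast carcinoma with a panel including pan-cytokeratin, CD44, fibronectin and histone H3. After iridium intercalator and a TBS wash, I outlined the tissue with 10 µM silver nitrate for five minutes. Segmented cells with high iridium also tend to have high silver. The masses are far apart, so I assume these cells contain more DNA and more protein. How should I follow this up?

Best answer: First rule out a staining artifact. Your conditions can make silver and iridium precipitate together. A flake lying over a cell raises both readings, and one lying elsewhere may be segmented as another nucleus. Mass separation cannot prevent this, and dropping silver from your table leaves the inflated iridium values.

View the brightest cells with silver, iridium and H3 superimposed. Patches of both metals that do not match H3 point to precipitate. Also compute Pearson correlations on the cell means, expecting a sound iridium stain to follow H3.

Repeat on adjacent sections with the silver left out. Follow antibody incubation with two TBS washes, ten minutes of intercalator, one five-minute TBS wash, a brief dip in doubly distilled water and overnight drying at room temperature.

Make the outline from pan-cytokeratin, CD44 and fibronectin. For each usable channel, subtract its 0.5th percentile and divide by the gap between that and its 99.5th. Limit values to between zero and one, then average.

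The mechanism is unsettled, and neither weaker silver nor removing chloride is a proven remedy.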